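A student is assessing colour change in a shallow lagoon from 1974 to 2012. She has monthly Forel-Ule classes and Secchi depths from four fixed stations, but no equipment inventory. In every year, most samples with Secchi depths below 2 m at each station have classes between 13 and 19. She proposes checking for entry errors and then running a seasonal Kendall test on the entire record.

The Forel-Ule scale combines two sets, Forel (1-11) and Ule (12-21), and a crew can record the higher classes only if it has the second.

Question 1. When can this arrangement produce a false trend?

It does so when early crews measure brown water with Forel alone and later crews use both sets. The early values are held at 11 or below, so the added classes resemble browning. The warning sign is a run of years with almost no readings of 12 or more in turbid water where many would be expected.

Question 2. Does the lagoon record show that sign?

It does not. Classes 13 to 19 are common in turbid samples at every station in every year. The Ule set was therefore in regular use from the beginning, and no inventory is needed to establish that.

Question 3. How should the student proceed?

She should follow her proposal, correcting entry errors and running the seasonal Kendall test for 1974 to 2012. There is no capped period to exclude, and shortening the record would only waste information.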